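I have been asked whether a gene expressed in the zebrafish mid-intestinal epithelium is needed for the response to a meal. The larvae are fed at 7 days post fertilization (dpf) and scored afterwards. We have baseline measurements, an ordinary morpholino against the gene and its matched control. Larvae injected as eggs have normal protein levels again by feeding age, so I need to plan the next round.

Specialized mid-intestinal enterocytes take up luminal contents by pinocytosis, and enough plain morpholino reaches its target to work, despite the endosomal trapping I would have expected. Egg injections fade too early, but I need neither gavage nor a carrier. I will immerse 6 dpf larvae in 20 µM oligo for 24 hours and keep it present throughout the meal challenge, with siblings in control oligo. Knockdown should be partial and confined to that segment. The evidence is thin, so I will measure the protein there before interpreting the response.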